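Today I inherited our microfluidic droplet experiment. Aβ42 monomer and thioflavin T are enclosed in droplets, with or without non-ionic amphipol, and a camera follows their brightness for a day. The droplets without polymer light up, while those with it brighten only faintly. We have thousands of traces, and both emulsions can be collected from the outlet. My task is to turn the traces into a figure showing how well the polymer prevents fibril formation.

I must get the droplet contents under an electron microscope before calling this prevention. Once the controls have fibrils, I will break both emulsions at the same time, dilute to about 15 μM peptide, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate. I will compare several fields and include polymer alone, whose small spheres can pass for oligomers.

The camera needs dye to bind just as a plate reader does. Monomer incubated with this polymer can make abundant fibrils that barely fluoresce, possibly because polymer covers them. Thousands of droplets would simply repeat that error. Oligomers formed in detergent and then trapped in amphipol are also dim, but stay free of fibrils, so brightness hardly separates the two outcomes.

The evidence for hidden fibrils is qualitative and comes from pH 9, so my own grids must decide. If they are crowded with fibrils, the dye is under-reporting. If they are clear, suppression is plausible, and I will identify the soluble material by size exclusion and limited proteolysis. For now, my caption says "reduced fluorescence."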